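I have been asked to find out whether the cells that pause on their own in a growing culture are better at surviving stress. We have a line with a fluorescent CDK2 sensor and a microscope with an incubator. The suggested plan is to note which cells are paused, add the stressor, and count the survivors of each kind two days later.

That plan assumes the labels stay true. But stress itself makes cycling cells quiescent, anywhere from a minority to nearly all of them. If quiescence protects, those cells will prop up the survival of my comparison group. With a fraction f converting and surviving like resting cells, I would see only (1 − f) of the real gap. A null result would settle little.

So I need to keep reading the sensor. I'll film for a day before dosing and two days after, about every 12 minutes, following daughters too. Each lineage goes into one of three classes: low CDK2 at dosing, active but later switching off, or active throughout. I'll report each class's share and Kaplan–Meier curve beside the original comparison.

Cells that die early never get to convert, which flatters the converters. I'll therefore also assign classes among cells alive after most switching has happened, and count deaths from there, ignoring signal drops just before death.

Finally, I want p21 knockouts and wild type, each with stress and vehicle. Extra stress-induced death in the knockout would support protection, though p21 has other jobs.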